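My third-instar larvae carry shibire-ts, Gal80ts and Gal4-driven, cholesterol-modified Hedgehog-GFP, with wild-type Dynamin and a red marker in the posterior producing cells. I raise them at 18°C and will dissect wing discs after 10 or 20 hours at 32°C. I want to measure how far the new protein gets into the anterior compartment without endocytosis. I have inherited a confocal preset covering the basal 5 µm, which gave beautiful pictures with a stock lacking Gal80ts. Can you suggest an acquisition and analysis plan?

Replace the preset with full-depth stacks, spaced about 0.5 µm apart and including the lumen. Without Gal80ts, a gradient exists before the block, and the basal accumulation that follows may reflect old protein or greater dose. Your newly induced protein should form apically biased puncta, with some basolateral ones and no basal membrane buildup. The preset would lose much of it.

1. Run uninduced, unblocked and constitutively expressing controls. Keep the time between warming and fixation tightly controlled, and dissect quickly, because room temperature may partly restore uptake. Stain with phalloidin and for Patched.
2. Choose display planes from XZ projections, expecting apical and subapical levels to be most informative. Distinguish the overlying peripodial cells, which may also express the construct. If you see continuous basal labelling, examine larvae kept at 18°C for leaky expression.
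3. Set intensity and volume thresholds on uninduced discs until few false particles survive. Try 0.03 µm³ as the minimum volume.
4. Find the shortest three-dimensional distance from every particle to the red source. Bin these distances, divide by each disc's particle total, and then average across discs.
5. Compare per-disc medians, 90th percentiles and fractions inside the high-Patched stripe, which is about 8 µm wide. Expect most particles to lie within that stripe early on. Blocking may lengthen the tail by a few micrometres while barely moving the median.
6. Score particles against cortical phalloidin and Patched in orthogonal views, since a punctum need not be an endosome. With an effective block, nearly all should be surface-associated, and cytoplasmic particles containing both Hedgehog and Patched should be absent.

These expectations rest on few discs, and the apical bias is qualitative, so check that your own discs agree with one another. Your protein is tagged and Gal4-driven, and fixation can destroy thin basal protrusions. Report where it accumulates without claiming that this shows its route.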